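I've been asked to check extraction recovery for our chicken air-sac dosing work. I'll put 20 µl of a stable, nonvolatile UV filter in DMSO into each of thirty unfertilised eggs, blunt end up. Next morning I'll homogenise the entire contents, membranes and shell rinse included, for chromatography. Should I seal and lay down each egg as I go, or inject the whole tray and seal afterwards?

Uneven spreading through the egg is the obvious concern, but I'm extracting everything, so location won't matter.

The tray option does leave freshly dosed material standing in a queue. That can be harmful when something alive stays next to a concentrated dose. With day-4 embryos, a few minutes upright reportedly increases mortality, probably because the embryo floats up under the air sac and meets the solvent. In a survival experiment I would lay each egg down at once.

That danger requires an embryo, however, and these eggs are unfertilised. Nothing can die and distort my recovery figure.

I'll take the quicker tray method. I'll stand all thirty blunt end up, drill them, dispense 20 µl into each and seal them in one pass. They can stay in the tray until morning, when I'll extract them and compare the amount recovered with the amount added.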